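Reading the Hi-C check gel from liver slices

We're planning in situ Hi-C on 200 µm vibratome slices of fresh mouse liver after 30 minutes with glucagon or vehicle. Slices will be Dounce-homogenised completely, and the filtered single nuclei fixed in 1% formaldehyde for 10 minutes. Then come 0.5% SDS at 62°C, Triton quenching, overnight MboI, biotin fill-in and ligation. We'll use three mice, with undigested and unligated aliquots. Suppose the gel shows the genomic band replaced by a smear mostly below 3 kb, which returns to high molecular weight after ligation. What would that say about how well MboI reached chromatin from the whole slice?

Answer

With tissue slices, the first worry would be depth, since an overfixed surface or a poorly penetrated core could digest differently from the rest. In your workflow, though, the slice is completely homogenised before it meets formaldehyde, SDS or MboI. Nuclei from the centre and the surface enter the same suspension and get the same treatment. Filtering could bias that pool if intact chunks stayed behind, but complete homogenisation leaves little room for that.

Next, could the gel hide a resistant fraction? Stain roughly follows DNA mass, and uncut DNA piles into a narrow band while cut DNA spreads down the lane. After the usual crosslink reversal, a sizeable population of unopened nuclei would therefore be conspicuous. Compact chromatin may cut somewhat less often even after hot SDS, but wholesale exclusion would leave long fragments. The mass weighting does favour hepatocytes, many of them polyploid, so a rare cell type could escape notice. It would contribute correspondingly little to your bulk library.

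Liver also has endogenous nucleases, which could produce a smear while the nuclei are still unfixed. Your undigested aliquot addresses this, because damage during isolation would already have degraded its genomic band. Later nuclease activity is unlikely after formaldehyde and SDS at 62°C, and the return to high molecular weight fits ligatable ends held together in crosslinked nuclei. That shift cannot measure biotin incorporation, since unfilled MboI ends also ligate, but your question about access doesn't depend on it.

I would take that gel at face value, with good confidence. It would mean MboI reached and cut the bulk of the chromatin from throughout the slice, well enough for Hi-C, without implying that every GATC was cleaved. If the glucagon and vehicle samples from all three mice look like that, carry on to shearing and library preparation as planned.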